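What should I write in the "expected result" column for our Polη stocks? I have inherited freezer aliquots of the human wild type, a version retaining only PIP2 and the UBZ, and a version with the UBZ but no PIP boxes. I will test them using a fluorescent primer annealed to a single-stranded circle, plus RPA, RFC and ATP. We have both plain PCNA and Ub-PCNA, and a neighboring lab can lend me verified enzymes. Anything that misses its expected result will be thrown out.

The usual approach is to count binding sites and write "no effect" for PCNA when the PIP boxes are gone, then "some rescue" for Ub-PCNA because the UBZ is still there. The flaw is that RFC puts a ring on the DNA whether or not your polymerase can use it. That ring seems to get in the way at the primer end, and the UBZ only helps when a PIP box is also present. You would end up throwing out good stock.

For the version with no PIP boxes, write **"less extension with either clamp than without PCNA."** For the PIP2 version, write "less with PCNA, slightly more with Ub-PCNA," since PIP2 binds the clamp but cannot clear the obstacle alone. For wild type, write "more with PCNA, and more again with Ub-PCNA."

Here is how I would run it.

1. Give each enzyme three lanes, one for each clamp and one without. Use 1 nM enzyme, 1.3 nM DNA, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer, with your ATP and dNTPs, in 50 mM NaCl and 10 mM magnesium chloride. Stop after 10 minutes at 30°C.
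2. Look at the lanes without PCNA first. They should match the borrowed enzymes and be bright enough that you could see a decline.
3. Draw one length cutoff across the gel and find the share of primers above it. Calculate the share with clamp divided by the share without.
4. Check that wild type comes out above one, which tells you loading worked.
5. Keep the triple mutant if it passed step 2 and both numbers are under one. If they sit at one, investigate loading or a saturated signal. If they are higher, suspect mislabeling or another polymerase in the tube.
6. To see whether a decline needs loading, repeat without RFC.

The obstruction is an inference, and the supporting evidence is thin and qualitative. Run the borrowed enzymes several times at your own protein ratios before choosing numerical limits.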